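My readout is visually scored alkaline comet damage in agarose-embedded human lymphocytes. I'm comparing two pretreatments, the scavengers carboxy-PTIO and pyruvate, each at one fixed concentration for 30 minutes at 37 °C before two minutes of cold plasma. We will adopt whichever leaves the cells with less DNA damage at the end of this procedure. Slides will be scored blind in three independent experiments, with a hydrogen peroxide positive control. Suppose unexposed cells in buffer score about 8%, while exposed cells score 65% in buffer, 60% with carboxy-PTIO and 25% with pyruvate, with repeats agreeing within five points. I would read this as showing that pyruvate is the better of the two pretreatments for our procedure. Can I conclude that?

The stated criterion is which pretreatment leaves less DNA damage at the end of the procedure. Pyruvate leaves 25% and carboxy-PTIO leaves 60%, a gap of 35 points against agreement within five points across three independent experiments. Visual scoring is coarse and need not be linear, but it preserves order over a gap this large, and blinding deals with scorer expectation. The 8% baseline and 65% exposed control show that the assay has a useful range.

One possible complication is that carboxy-PTIO might damage DNA itself, masking some protection against plasma. Without scavenger-only controls, those contributions cannot be separated. However, damage caused by a pretreatment still counts against it under the stated criterion, so separating them would not change the choice.

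Similarly, pyruvate might act by removing hydrogen peroxide, by supporting cell metabolism, or both, and different concentrations might rank the compounds differently. These possibilities limit claims about mechanism or general potency, but the choice is between two fixed recipes.

The remaining question is whether pyruvate could lower the score without lowering damage. Crosslinking can shorten comet tails, but pyruvate is not a crosslinker, and its reaction with peroxide gives acetate, carbon dioxide and water. Selective loss of damaged cells could also lower a score, but agarose holds nuclei in place whether or not the cells remain viable. Pyruvate, an ordinary culture nutrient, would have to make most of the heavily damaged cells disappear to produce this gap, which is not a credible explanation.

On these results, the conclusion holds. At the concentrations and exposure tested, pyruvate is the better of the two pretreatments and can be adopted as planned.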